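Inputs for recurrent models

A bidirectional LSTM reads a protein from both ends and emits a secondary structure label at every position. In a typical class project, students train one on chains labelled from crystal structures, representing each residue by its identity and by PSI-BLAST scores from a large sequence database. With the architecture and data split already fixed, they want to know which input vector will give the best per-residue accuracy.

Begin with two search rounds and retain the profile made from each. At every position, concatenate both sets of 20 log-odds scores with the residue's one-hot vector. Keeping only round 3, as is customary, can sacrifice a point or two, and searching longer tends to widen the gap, probably because remote homologs depart from the query's local conformation. Untransformed scores may also have a slight edge over sigmoid ones. Laboratories disagree and architectures differ, so validate the pair against individual rounds, with and without the sigmoid, across several seeds.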